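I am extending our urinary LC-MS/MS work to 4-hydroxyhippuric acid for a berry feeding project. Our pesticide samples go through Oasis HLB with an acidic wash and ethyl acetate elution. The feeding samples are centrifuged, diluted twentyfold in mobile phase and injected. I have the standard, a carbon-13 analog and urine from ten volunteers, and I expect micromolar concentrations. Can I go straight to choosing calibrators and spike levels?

Yes, you can. A new phenolic acid calls for a sorbent comparison when it must be captured on a cartridge and released again. In particular, HLB with an acidic wash and ethyl acetate can lose most of such a compound while the rest of a panel recovers well. Your feeding samples are simply diluted and injected, so they never meet that sorbent. Ordinary validation is appropriate.

1. Tune a quantifier and a qualifier transition. Confirm that the peak elutes clear of the solvent front and separates from its positional isomers, which also occur in urine.
2. Add a fixed amount of the carbon-13 analog to every sample and calibrator. Run the ten urines to find the approximate concentration range.
3. Prepare at least six calibrators in mobile phase, covering that range with room for the rise after feeding. Fit the analyte to internal standard area ratio against concentration, and account for the twentyfold dilution when reporting.
4. Check ion suppression in your most dilute and most concentrated urines. Because the native compound is already present, calculate the matrix factor as the analog's area in diluted urine divided by its area at the same concentration in solvent. If suppression is severe, dilute further or adjust the gradient.
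5. Make low, middle and high controls from a pool with little background, using additions large enough to distinguish from that background. Calculate percent accuracy as 100 × (spiked result − unspiked result) / concentration added.
6. Measure five replicates of each control on three days. Common targets are bias within 15% and a coefficient of variation no higher than 15%, relaxed to 20% at the quantification limit.
7. Inject a blank after the highest calibrator to check carryover, and confirm stability through freezing, thawing and time in the autosampler.

Once these checks pass, run the feeding samples with your existing preparation.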